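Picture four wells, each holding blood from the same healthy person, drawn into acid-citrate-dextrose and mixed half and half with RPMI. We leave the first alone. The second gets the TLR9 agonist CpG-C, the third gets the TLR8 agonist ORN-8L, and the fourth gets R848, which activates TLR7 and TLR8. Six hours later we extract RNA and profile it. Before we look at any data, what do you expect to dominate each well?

In blood handled this way, the response depends on what the ligand is made of as well as which receptor it targets. Our two oligonucleotides, CpG-C and ORN-8L, tend to turn on IL-1/NF-κB genes, with interferon weak or missing. Small molecules such as R848 or R837 do induce interferon. So predict inflammation in wells two and three, and both programs in well four. If you said interferon everywhere, you were probably borrowing from isolated mononuclear cells.

To read the experiment, make two lists. Put IL1B, IL6, TNF, and NFKBIA on one, and IFIT1, ISG15, MX1, and RSAD2 on the other. Ask what percentage of each list at least doubled relative to well one.

Now, the evidence is slim, the mechanism is unknown, and not every lab sees this, so try it yourselves. Run several doses of endotoxin-free oligonucleotide in blood and mononuclear cells from the same people. Keep R848 to show that the blood makes interferon, and add an IFN-α well to show that it responds. If those work, but your oligonucleotide gives interferon only in isolated cells, suspect the matrix before you throw away the vial.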